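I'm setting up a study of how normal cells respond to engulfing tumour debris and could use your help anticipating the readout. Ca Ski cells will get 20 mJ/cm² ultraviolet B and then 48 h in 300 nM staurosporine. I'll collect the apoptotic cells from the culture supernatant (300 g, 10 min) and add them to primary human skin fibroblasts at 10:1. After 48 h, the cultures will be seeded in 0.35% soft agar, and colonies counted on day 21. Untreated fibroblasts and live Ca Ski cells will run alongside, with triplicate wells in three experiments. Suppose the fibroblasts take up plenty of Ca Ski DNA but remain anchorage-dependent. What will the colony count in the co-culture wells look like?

If the fibroblasts stay anchorage-dependent, any real colony has to come from something else, so I start with surviving Ca Ski cells. Ultraviolet B can be unevenly delivered, staurosporine rounds and detaches cells as well as killing them, and a 300 g spin pellets live cells along with dead ones. However, these cells have had DNA damage followed by two full days of a strongly lethal kinase inhibitor, and collecting only the supernatant leaves the attached survivors behind. For an illustrative 5,000 fibroblasts per well, I would carry at most about 50,000 treated cells. With an agar cloning efficiency of a few percent, roughly one in a hundred would need to recover fully to give ten or more colonies. I expect recovery among these floaters to be far below that, and medium changes would remove more of them.

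Next I consider what else travels with the pellet. With no wash, 50 µL of residual medium in 2 mL would give about 8 nM staurosporine, plus whatever leaches from the corpses. That could slow the fibroblasts, but it would not create colonies. Washing the pellet is worthwhile so that a negative result is not blamed on the drug.

Then there are the harvest and the agar. Trypsin disperses cells but does not digest the sticky DNA from dead ones, so some clumps may be seeded and held in place. These will not enlarge, and a day-one image with a size threshold separates them from colonies. Engulfed DNA cannot itself rebuild a tumour cell.

I expect zero or nearly zero colonies in the co-culture wells, like the untreated fibroblasts, while live Ca Ski cells should form clear colonies. A well of apoptotic cells alone, taken through the same steps, would help identify the source of any stray colony.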